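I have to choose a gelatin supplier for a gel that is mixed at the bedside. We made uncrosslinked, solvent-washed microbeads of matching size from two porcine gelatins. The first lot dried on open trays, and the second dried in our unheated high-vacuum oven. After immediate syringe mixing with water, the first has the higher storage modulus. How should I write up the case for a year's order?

Ordering now could credit the supplier for a difference you created during drying. Even unheated, high vacuum slows bead hydration, and beads need wet surfaces to bond during mixing.

Remake both lots and air-dry them for 24 hours at 25 °C, about 25% relative humidity and atmospheric pressure, with no vacuum finish. Base the purchase on those lots, matching size, trapped air and mixing cycles. Meanwhile, soak both existing powders for 60 minutes before mixing, in triplicate. If the gap closes, your ranking reflected hydration speed.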